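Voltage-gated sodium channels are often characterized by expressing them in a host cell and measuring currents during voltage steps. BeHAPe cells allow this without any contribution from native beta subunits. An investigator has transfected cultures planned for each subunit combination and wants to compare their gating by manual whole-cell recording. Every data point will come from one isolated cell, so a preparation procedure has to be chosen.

Pipetting cells apart in fresh medium seems natural. However, currents require seals, seals require smooth membranes, and both treatments make BeHAPe membranes bleb. It follows that each needs replacing. For fresh medium, substitute filtered conditioned medium from a culture kept a week beyond confluence. For trituration, substitute a 10 µm mesh and barely pipette. Detach with Versene one day before patching, then wash, strain and plate in conditioned medium. Bath solution preserves morphology for roughly 30 minutes, so use dishes individually. The benefit is partial and unquantified, so pilot it first.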